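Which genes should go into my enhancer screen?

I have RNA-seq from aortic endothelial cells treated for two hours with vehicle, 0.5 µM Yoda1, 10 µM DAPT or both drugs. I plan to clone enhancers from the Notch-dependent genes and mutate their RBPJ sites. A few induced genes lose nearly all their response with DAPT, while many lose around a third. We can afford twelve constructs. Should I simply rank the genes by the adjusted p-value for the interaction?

That ranking could spend your budget on genes that Notch does not regulate. DAPT at your dose can take roughly 30% off the calcium response to Yoda1. Any calcium-responsive gene might then fall modestly, with an excellent p-value. Your nearly abolished genes are the stronger candidates, but sort out the rest before cloning.

Start by finding out what DAPT does to calcium in your cells. Evidence for the 30% figure is limited, and it may vary with cell type or pre-incubation. Reproduce your dosing schedule in wells loaded for an hour with 2 µM fura-2-AM and washed for 30 minutes. Collect a one-minute baseline before adding Yoda1. Take the area under the baseline-subtracted 340/380 trace over a fixed interval that includes the sustained phase, and remove the area of the matching control without Yoda1. The proportion lost is 1 − (DAPT area / vehicle area).

Then retest your shortlist with and without Yoda1 under vehicle, DAPT and 5 µM GI254023X. The last inhibits ADAM10 and can stop Notch1 cleavage with no detectable change in calcium entry, though you should put it on your calcium plate too. Blot cleaved Notch1 at 30 minutes and run qPCR at two hours, with HES1, HEY1 and DLL4 as positive controls. Scale everything to the common vehicle sample.

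Prioritise genes that also fall with GI254023X. Since both proteases have other substrates, confirm your finalists by NOTCH1 knockdown, checking that calcium is preserved. Set aside genes that respond only to DAPT even though the other treatments suppress cleaved Notch1.

Don't try to rescue the existing list by deducting 30% from each effect, because each gene may have its own nonlinear dependence on calcium. Comparing DAPT with a lower Yoda1 dose that gives the same calcium signal is sensible, but unvalidated. Until you have more data, label the modest group "DAPT-sensitive, possibly through reduced calcium entry".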